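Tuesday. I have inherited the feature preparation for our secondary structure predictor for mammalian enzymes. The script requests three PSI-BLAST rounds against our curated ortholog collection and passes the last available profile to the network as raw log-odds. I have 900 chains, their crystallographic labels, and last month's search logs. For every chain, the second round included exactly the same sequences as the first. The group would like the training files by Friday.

Is there any reason not to take the last profile? There can be with a database like UniRef90. Each pass there brings in more distant relatives, whose helices and strands may not match the query's, and that is probably why late profiles can cost a point or two of accuracy. In that setting I would save the profiles from the first two rounds and feed them in side by side.

But my logs show that nothing new arrives after round one. These searches converge, so the last profile is built from the same relatives as the first. There are no late recruits to dilute anything, and stacking would give me twenty essentially duplicate columns.

I will keep the script, export its 20 raw scores per residue, add the one-hot encoding, and verify that the rows line up with the labels.

If we ever switch to a broader database, I should reopen this. Reports on the benefit of early profiles are mixed, so I would compare early and late inputs on our own validation chains. Friday's files can go ahead as planned.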